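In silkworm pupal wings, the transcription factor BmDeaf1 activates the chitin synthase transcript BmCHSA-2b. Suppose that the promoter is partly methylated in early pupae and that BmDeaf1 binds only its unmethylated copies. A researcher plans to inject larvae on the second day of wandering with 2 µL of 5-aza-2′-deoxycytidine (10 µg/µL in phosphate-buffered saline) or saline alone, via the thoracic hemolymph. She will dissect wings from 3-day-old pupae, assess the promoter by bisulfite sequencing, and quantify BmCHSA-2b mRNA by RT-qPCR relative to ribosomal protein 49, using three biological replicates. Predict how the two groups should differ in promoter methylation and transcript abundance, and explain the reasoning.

The prediction depends first on whether the drug can act in this tissue. 5-Aza-2′-deoxycytidine must enter replicating DNA, where it traps methyltransferase and causes methylation to be lost over subsequent divisions. It is short-lived, so a nondividing tissue would respond poorly. Wing discs, however, are still proliferating during wandering and are bathed in hemolymph. A 20 µg dose in a larva of a few grams gives roughly tens of micromolar, which should be ample. Demethylation will probably be partial, but it can persist after the drug has gone.

A second concern is that genome-wide demethylation could induce BmDeaf1 and raise the target indirectly. To account for the result, BmDeaf1 would have to be both repressed by methylation and limiting for transcription, and nothing given suggests either. Silkworm methylation is sparse and mostly within active gene bodies, so widespread derepression is not expected. The target promoter, by contrast, is stipulated to carry methylation that blocks binding. Any extra BmDeaf1 would still need unmethylated copies and would push in the same direction. Measuring its mRNA could refine the attribution, but the prediction is unchanged.

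Wings from treated 3-day-old pupae should therefore show a lower fraction of methylated promoter copies and more BmCHSA-2b mRNA relative to ribosomal protein 49 than saline controls, because more copies become available to BmDeaf1. The size of the increase depends on the starting methylation. As a rough illustration, a fall from 60% to 30% methylated copies would raise transcription about 1.75-fold if output tracks available promoters.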